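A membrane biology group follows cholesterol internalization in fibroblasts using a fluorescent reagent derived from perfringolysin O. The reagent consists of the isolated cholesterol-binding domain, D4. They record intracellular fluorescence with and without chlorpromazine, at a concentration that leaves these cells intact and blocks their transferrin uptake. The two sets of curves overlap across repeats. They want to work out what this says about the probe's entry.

Write the intracellular signal as S = E + D, where E is ordinary endocytosis and D is entry caused by injury. With an active pore former, an otherwise tolerated inhibitor might raise D while lowering E, leaving S unchanged.

Isolated D4, however, binds membranes without forming pores, and the drug leaves these fibroblasts intact. D is therefore negligible, giving S(drug)/S(vehicle) ≈ E(drug)/E(vehicle).

Subtract background and compare the curves as usual. A ratio near one means that the probe's uptake is insensitive to chlorpromazine under these conditions.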